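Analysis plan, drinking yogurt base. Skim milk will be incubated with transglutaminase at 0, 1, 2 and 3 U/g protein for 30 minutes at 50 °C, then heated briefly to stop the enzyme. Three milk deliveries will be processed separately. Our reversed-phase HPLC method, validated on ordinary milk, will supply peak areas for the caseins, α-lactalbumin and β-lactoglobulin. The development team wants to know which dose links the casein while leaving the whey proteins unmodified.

The choice of dose will require evidence from a second separation principle. Whey peaks in treated milk can hold steady or grow while the monomers disappear, probably because cross-linked products elute beneath them. Our validation milk contained no such products, and the size of the bias is unknown.

1. We will incubate and inactivate all doses identically, and keep unheated milk from each delivery to distinguish heat effects from enzyme effects.

2. We will divide each whey peak area by its area in the heated, enzyme-free control. Since the enzyme cannot make whey protein, a ratio exceeding one by more than repeatability signals interference. A ratio near one settles nothing, because overlap can cancel loss.

3. Whatever those ratios are, we will run every sample on non-reducing SDS-PAGE, using a 4–20% gradient gel with milk protein standards. This is the most important step, because separation by size moves linked products away from the monomers. Whey monomer bands that fade with dose will count as modification. Any percentage loss will come from calibrated densitometry, and surviving bands will not be taken as proof of native folding.

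4. For a bulk estimate, we will precipitate casein and denatured whey protein at pH 4.6, filter at 0.45 µm, and measure filtrate nitrogen by Dumas combustion. Protein equals (filtrate nitrogen − non-protein nitrogen) × 6.38, corrected for dilution. Retention equals treated concentration divided by control concentration. This assay cannot distinguish individual proteins and counts any acid-soluble linked material, so the filtrate will also go on a gel.

5. We will use the HPLC casein peaks to follow casein conversion.

A dose will be reported as causing no meaningful whey loss only if the independent measurements support that with adequate precision. For any sample with HPLC data alone, we will list the areas and mark preservation as unconfirmed.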